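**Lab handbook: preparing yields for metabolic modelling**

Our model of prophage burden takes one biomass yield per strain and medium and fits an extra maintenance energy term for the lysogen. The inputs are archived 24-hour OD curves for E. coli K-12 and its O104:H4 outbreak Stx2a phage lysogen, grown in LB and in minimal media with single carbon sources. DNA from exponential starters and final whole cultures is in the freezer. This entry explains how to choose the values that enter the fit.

1. Keep LB endpoints out of the fit until you have inspected the curves. This lysogen can grow normally, then drop early in stationary phase to about 10-30% of the parent's final OD, apparently through spontaneous induction. The model would count lysed cells as energy spent on maintenance.

2. Tabulate doubling time, peak OD, final OD and 1 − final/peak. These distinguish biomass that was lost from biomass that never formed.

3. Run qPCR on the stored DNA for every medium, because induction varies with medium. Calculate ΔCt = Ct(phage) − Ct(chromosome), then ΔΔCt = ΔCt(final) − ΔCt(starter). The copy increase is 2^(−ΔΔCt), which is only semi-quantitative.

4. Exclude endpoints where OD falls and copies rise steeply, since lysis probably determines them.

5. Compare the minimal-medium defects with their copy increases. Defects that do not track copies support a separate metabolic cost and are the best inputs.

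6. On repeat cultures, check survivors by colony PCR and take viable counts across the decline. These test prophage retention and cell death.

7. Pilot any other phage, host or aeration setting, because evidence for the crash is narrow. Uninduced 933W lysogens can release no detectable phage.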